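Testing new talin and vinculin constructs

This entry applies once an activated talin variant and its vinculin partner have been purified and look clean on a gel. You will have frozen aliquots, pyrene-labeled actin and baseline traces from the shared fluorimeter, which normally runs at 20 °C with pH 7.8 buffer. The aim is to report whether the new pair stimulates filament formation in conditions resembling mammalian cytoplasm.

1. Use 100 mM KCl, 37 °C and pH 7.0 together. Extra salt alone can abolish nucleation by screening binding, while warmer, neutral conditions favor assembly.
2. Set the pH warm, because heating lowers the pH of Tris.
3. Also test the pair at 25 mM KCl, 20 °C and pH 7.8, which distinguishes inactive protein from unfavorable conditions.
4. Divide maximum slopes by matched actin-only slopes, because spontaneous assembly changes too.
5. After a positive result, increase KCl toward 150 mM, since tolerance beyond 100 mM is unknown.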